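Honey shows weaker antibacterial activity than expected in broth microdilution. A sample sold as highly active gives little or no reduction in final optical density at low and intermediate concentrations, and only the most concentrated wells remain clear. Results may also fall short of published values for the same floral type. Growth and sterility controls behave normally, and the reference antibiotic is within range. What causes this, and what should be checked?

The likeliest cause is that final optical density is missing the effect. At lower concentrations, honey, especially manuka, often delays growth for hours, then survivors catch up as peroxide or methylglyoxal is used up. Normal controls make a general assay failure unlikely, but don't test for problems specific to honey.

Check these in order:

- The endpoint may be hiding a delay. Read every 15 to 30 minutes for 24 hours and compare time to a fixed density, such as 10% of the untreated maximum. Subtract honey-only blanks at each concentration, because colour and haze can mask inhibition.
- The sample may have lost peroxide activity. Heat, light and long storage damage glucose oxidase, so try a fresh jar, dissolve it below 40 °C and use solutions immediately.
- The preparation may be weaker than intended. Mix the jar, weigh the honey and calculate final concentrations after adding inoculum. Check units too, since 10% v/v is about 14% w/v.
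- The conditions may differ from the published ones. Rich media can consume peroxide and methylglyoxal, and heavy inocula overwhelm them. Use cation-adjusted Mueller-Hinton broth and about 5 × 10⁵ CFU/mL, confirmed by plating, and match the strain.
- The honey may simply be weak. Batches of one floral type vary widely, and label ratings usually reflect methylglyoxal content or agar diffusion against S. aureus, which don't translate directly into broth MICs.

One kinetic plate should separate most of these. Run the sample, a known active honey and a sugar-matched artificial honey from about 2 to 30% w/v, with and without catalase, keeping volumes equal. A longer delay than with sugar means real activity that the endpoint missed, and its loss with catalase points to peroxide. Catalase can also shorten the delay from methylglyoxal alone, so for manuka types, compare with artificial honey containing matched methylglyoxal, with and without enzyme, before crediting a partial loss to peroxide. If both real honeys perform poorly, suspect the method. If only the sample resembles sugar, its clear wells are probably osmotic, so measure methylglyoxal or peroxide production before challenging the supplier.

Without a kinetic reader, take manual readings hourly or viable counts at 0, 4, 8 and 24 hours.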